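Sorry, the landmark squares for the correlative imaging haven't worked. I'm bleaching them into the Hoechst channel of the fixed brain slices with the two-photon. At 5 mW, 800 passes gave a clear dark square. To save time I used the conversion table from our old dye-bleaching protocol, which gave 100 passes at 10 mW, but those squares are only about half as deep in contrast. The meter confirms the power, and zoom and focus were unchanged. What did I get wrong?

Your execution sounds fine, and the likely culprit is the table. Going from 800 passes to 100 for a doubling of power assumes that bleaching rises with the cube of power. That holds roughly for some dyes under two-photon excitation, but it doesn't transfer reliably between dyes or mountants. Hoechst 33342 can bleach closer to the square of power, and if that holds in your slices, doubling buys only a factor of four. You would then need 200 passes, and 100 would deliver half the bleaching dose, which broadly fits what you saw.

Treat 200 as the lower end, because contrast levels off as the dye is used up, so doubling its depth can take more than twice the passes. On a spare area, bleach fresh squares at 10 mW with 200, 300 and 400 passes, beside one at 5 mW with 800. Image them together at low power, divide the nuclear intensity inside each square by that just outside, and take the fewest passes that match your original. I would expect 200 to 300, which still saves most of the time.

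If even 400 falls short, check that dwell time, pixel count and line averaging match the original run, since these change the exposure per pass. Compare at the same depth too, as scattering weakens bleaching quickly in brain. Should the squares look good initially and fill in later, free Hoechst may be rebinding, so wash more thoroughly and use dye-free mountant. Your 5 mW, 800 pass recipe remains the safe fallback, and I would avoid going much above 10 mW without checking for tissue damage, especially if electron microscopy follows.

The faint squares are probably recoverable. If you can realign on them, add another 100 passes, check, and repeat as needed. An asymmetric arrangement of squares will also reveal whether a slice has been flipped.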